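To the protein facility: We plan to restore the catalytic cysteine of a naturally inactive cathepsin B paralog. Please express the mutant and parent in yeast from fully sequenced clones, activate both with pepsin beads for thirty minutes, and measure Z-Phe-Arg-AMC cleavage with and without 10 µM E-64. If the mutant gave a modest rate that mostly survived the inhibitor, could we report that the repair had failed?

Reply: The usual worry would be a faulty construct, but full sequencing covers that. Our concern is that your verdict requires the protein to accept an inhibitor as well as cut a substrate. A test with a second condition rejects active samples that meet only the first. Screens for bacteria that cut the sugar polymer levan have this weakness: looking only for cleared agar misses active clones with cloudy halos, probably because clearing takes more extensive digestion.

Inhibition is your clear halo. The paralog keeps its other substitutions, so it need not bind ligands normally, and you could report a successful repair as a failure.

A restored paralog can be active yet resist E-64, fail to label with DCG-04, and rapidly degrade itself. The evidence is limited to one protein, and the resistance is unexplained. We suggest activating at pH 4 and room temperature, sampling closely over the first five minutes as well as later. We would add 10 µM pepstatin A, spin out the beads and assay immediately. Report rescue if cleavage is reproducible and rises with processing and concentration while the intact parent and a pepsin-only mock stay at background, even if inhibition is weak.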